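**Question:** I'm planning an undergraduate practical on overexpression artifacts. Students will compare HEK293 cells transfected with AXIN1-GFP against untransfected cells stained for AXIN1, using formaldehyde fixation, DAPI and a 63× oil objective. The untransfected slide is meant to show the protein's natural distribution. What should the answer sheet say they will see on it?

**Best answer:** Your reference sample was itself genetically altered when the line was made. Leaving out a plasmid removes only the disturbance you would have added, and a foreign protein already living in the cells can still rearrange their contents.

HEK293 continuously makes adenoviral E1B-55k, which can bundle endogenous AXIN1 with APC, DVL2 and tankyrase. Students may well find one bright body, 1–4 µm across, beside each nucleus, and go home believing that an artificial aggregate is the natural pattern. Some labs see mainly diffuse staining of pathway proteins in HEK293 derivatives, however, so try your own stock before writing the answer.

Co-stain AXIN1 and E1B-55k, and tally associated bodies separately from other foci in at least 100 cells. You need the second stain because AXIN1 can also lie beside the nucleus in cells without the viral protein. Check whether two independent E1B-55k siRNAs disperse the bodies relative to a control after about 72 hours. For the slide labeled "natural", use a line with intact WNT signaling and no E1B-55k, and tell students that diffuse staining there may conceal complexes too small to resolve.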